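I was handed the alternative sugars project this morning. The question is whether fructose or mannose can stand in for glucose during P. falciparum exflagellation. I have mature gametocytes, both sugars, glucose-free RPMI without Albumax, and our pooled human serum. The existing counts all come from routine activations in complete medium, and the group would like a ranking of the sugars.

I need a sugar-free blank that stays silent and a glucose control that works every time. Our routine 10% serum would add around 500 µM glucose, so even a useless sugar would look effective. My first impulse is to leave serum out, but that makes exflagellation unreliable even with glucose present. I could then reject a useful sugar because of a bad day.

I will start with 0.1% serum, or 10 µL per 10 mL, in every wash and activation medium. Assuming 5 mM in the serum, that leaves 5 µM glucose, about a twentieth of the half-maximal requirement.

My arms will contain no sugar, glucose, fructose or mannose, with each sugar at 11.1 mM. After three quick washes in matching medium at 37°C, I will activate at room temperature with 100 µM xanthurenic acid and count at 20 minutes.

The evidence for 0.1% is narrow, and our pool may differ. Before ranking anything, I will titrate serum across at least three cultures, requiring an empty blank and a glucose arm that matches complete medium.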